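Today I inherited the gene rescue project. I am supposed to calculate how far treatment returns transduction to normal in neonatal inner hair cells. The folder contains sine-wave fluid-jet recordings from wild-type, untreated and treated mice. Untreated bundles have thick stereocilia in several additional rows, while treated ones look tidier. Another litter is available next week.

My untreated baseline worries me. Those bundles may respond incompletely, so easier deflection could masquerade as restored channels. Turning up the jet might just split them. Next week I will give every group matching gentle bursts separated by an excitatory step, initially 100 ms at a quarter of peak drive. If second-burst current divided by first-burst current exceeds one, the old recordings probably missed current. I will calculate rescue from each cell's largest reproducible response, flagging unsaturated values as lower bounds. Support for this is slim, so I need no-step controls too.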